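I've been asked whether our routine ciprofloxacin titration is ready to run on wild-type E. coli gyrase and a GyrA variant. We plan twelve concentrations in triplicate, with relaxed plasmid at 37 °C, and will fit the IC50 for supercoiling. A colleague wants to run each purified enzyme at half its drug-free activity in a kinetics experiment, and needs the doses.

I'd be reporting only midpoints, each defined against its own sample's range. When a reference shrinks, a feeble response can look healthy. In yeast repair assays, a control plasmid that yields fewer colonies in a mutant can inflate that mutant's apparent repair.

With gyrase, the danger is calling a variant sensitive from its IC50 and half-maximal cleavage concentration when its maximal drug-induced cleavage has collapsed. That mistake requires a question about how much DNA gets broken.

My colleague, though, needs the dose that halves supercoiling, which is exactly what IC50 measures. This variant may well trap very few cleavage complexes, and the dose would still be right. I'll run the plan as written, fit each enzyme against its drug-free activity, and hand over both IC50s with their uncertainties.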